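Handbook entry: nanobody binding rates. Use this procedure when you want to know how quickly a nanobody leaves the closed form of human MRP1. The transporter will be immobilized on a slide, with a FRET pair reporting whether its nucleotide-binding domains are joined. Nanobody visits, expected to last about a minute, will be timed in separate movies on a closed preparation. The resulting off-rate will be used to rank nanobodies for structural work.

Establish how long the preparation stays closed before timing any nanobody. If it opens during visits, the off-rate may mix two conformations.

1. Prepare the catalytic glutamate-to-glutamine mutant, wild type with vanadate, and untrapped wild type. The last shows whether either treatment prolongs closure at all. The mutation traps TmrAB, but tethered bovine MRP1 in detergent at room temperature stays closed for about 30 seconds regardless. Its effect on human MRP1 is not established. Vanadate raises bovine MRP1's closed occupancy, with an unknown effect on lifetime, and leaves some other transporters mostly open.

2. Image in 5 mM ATP, 2 mM MgCl2 and 10 µM leukotriene C4, keeping them in the chamber throughout. Include 1 mM orthovanadate in the vanadate sample. That sample must be active enzyme, because vanadate captures ADP after hydrolysis.

3. Reduce laser power and lengthen frames until movies last several untrapped closed dwells. Short movies make a protein that quickly recloses look permanently shut. Expect roughly 100 seconds from photostabilized dyes at 300 ms per frame, and accept that some fast events will be missed.

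4. Count irreversible bleaching separately from reversible FRET drops. Bleaching cuts dwells short, so subtract its rate from the total rate at which closed signals end. The reciprocal of the remainder is the mean closed dwell.

5. Report how many molecules never close. Leave them out of the kinetics, since they supply no closed dwell.

6. Tabulate closed occupancy and corrected dwell for all three samples. Occupancy, like a closed structure, shows only that the state is populated.

7. Drop any mostly open candidate. Keep a mostly closed one that reopens at the untrapped rate solely as a marker of the closed FRET value. Rank nanobodies only on a preparation that clearly outlasts untrapped wild type and remains closed through their visits.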